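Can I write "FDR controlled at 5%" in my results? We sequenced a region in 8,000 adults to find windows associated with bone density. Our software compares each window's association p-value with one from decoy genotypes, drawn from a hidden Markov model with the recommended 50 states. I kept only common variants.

Not yet. Those decoys, called hidden Markov model knockoffs, can overshoot the target with marginal p-values. Neither 50 states nor dropping rare variants protects you, probably because the decoys underreproduce correlations with causal variants. Switch to sequential regression knockoffs, then validate them together with your score. Simulate hundreds of traits with known causal variants on your genotypes, rerun everything, and average the share of selected windows containing none, scoring empty selections as zero. Until that check passes, call 5% nominal and say the true rate may be higher.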